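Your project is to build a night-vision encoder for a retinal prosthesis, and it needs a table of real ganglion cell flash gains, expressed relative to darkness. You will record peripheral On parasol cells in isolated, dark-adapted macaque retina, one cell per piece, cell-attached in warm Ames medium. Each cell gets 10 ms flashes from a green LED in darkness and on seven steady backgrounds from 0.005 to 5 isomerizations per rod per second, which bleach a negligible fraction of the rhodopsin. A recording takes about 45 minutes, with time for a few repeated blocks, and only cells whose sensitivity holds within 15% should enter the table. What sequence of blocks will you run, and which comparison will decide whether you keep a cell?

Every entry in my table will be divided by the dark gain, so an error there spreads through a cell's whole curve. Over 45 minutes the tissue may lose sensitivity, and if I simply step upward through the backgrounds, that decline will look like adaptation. Which condition can I repeat and expect a healthy cell to give the same answer? Darkness must be the denominator, but it need not be the stability test. Negligible bleaching protects the pigment while leaving open whether the circuit remembers earlier light.

The stated facts take me only as far as that risk. What has been measured in these cells, though the evidence is still thin, is that dark gain is nonlinear and changes with light history, so a few minutes without light cannot be trusted to restore it. A faint steady background relieves the nonlinearity and gives more repeatable responses. One could see this by checking whether dark responses change after exposure while responses on that background hold.

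Each fresh piece thus gives me one clean opportunity to measure darkness. I will use it at the start and normalize the whole curve to that value, reporting the flash strength. I will then record a reference block near 0.05 isomerizations per rod per second, the four dimmest backgrounds, the reference, the remaining three, and the reference again.

I will keep cells whose two later reference gains are within 15% of the first, letting gain settle and averaging enough identical unsaturating flashes for about 4% precision. I am reasonably confident this tests stability fairly.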